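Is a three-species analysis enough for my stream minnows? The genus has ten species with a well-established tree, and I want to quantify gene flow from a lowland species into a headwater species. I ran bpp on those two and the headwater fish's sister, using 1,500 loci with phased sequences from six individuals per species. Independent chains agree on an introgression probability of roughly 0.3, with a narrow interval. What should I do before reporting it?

Most people would fit both directions in the triplet, compute Bayes factors and report the estimate, and that is reasonable for your minnows.

Dropping species becomes a worry when a signal of a few percent rests on one sequence per species. Support can then switch on or off as other species and other gene-flow events enter the model, so you need to vary both and include a run with every species. The suspected causes are chimeric consensus sequences and poorly estimated population sizes.

You have twelve phased sequences per species and a contribution near a third. That is a large signal in a sample that informs population sizes directly, and bpp has good power in such conditions when the lineages are correctly specified.

Go ahead and calculate B ≈ Prior(φ<ε)/Posterior(φ<ε) for each direction, where φ is the introgression probability. Use a uniform prior and ε=0.01, then check 0.001. B above 100 supports the event. If no samples fall below ε, say so instead of reporting infinity. Give φ, its interval and the tree you assumed.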